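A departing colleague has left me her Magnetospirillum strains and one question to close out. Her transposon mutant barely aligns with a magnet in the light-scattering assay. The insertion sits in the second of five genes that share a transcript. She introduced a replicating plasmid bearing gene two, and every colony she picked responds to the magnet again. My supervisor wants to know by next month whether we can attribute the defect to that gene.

I should measure genes three to five and inspect the locus in the rescued strains before answering. The insertion may have shut those genes down. Because the plasmid shares gene two with the chromosome, a crossover could supply them with a promoter or repair the insertion outright. Either could restore alignment, potentially in all her colonies. This explanation has little direct support and no established frequency, which is why I want our own data.

I will grow the parent, mutant, an empty-vector control and her clones, then take magnetic readings, RNA and DNA from each tube. RT-qPCR will show whether the last three genes are active. Pairing a backbone primer with a chromosomal one will test for integration, while two primers beyond the cloned stretch will test for repair.

If alignment returns with those genes still quiet, I can report that gene two is enough for rescue. If they are active, I can only point to the operon. I would then give the mutant genes three to five alone, verify their expression and see whether it aligns.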